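A probe counts only the sites that it can bind, so a plentiful target looks rare when those sites are covered or altered.

Mosquito guts full of malaria parasites can appear empty if they are fixed in paraformaldehyde before staining with the antibody 32F71. The fixative probably distorts the fold that this antibody recognises. Uninfected controls are blank too, and give no warning.

The immune receptor Siglec-1 grips sugars on its own cell, which hinders the antibody 7-239. Remove the sugars and staining rises as though more receptor had appeared. In both cases, the state of one site is mistaken for the amount of target.

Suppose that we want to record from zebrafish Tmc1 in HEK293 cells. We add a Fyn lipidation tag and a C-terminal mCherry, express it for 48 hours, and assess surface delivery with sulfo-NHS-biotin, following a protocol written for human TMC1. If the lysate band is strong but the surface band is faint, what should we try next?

This assay also depends on one kind of site, and will read low if that site is unavailable. The biotin reagent corresponds to the antibodies, and extracellular lysines to their binding sites. We could end up redesigning a construct that already reaches the surface. Here, however, there is no fixative to omit or known coating to remove.

Biotinylation can largely miss a plasma membrane protein. Fyn-tagged mouse TMC1 gives currents yet labels weakly, probably because its lysines are inaccessible, while the human version labels well. The fish protein could go either way.

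Inspect its predicted structure, discounting lysines that are buried, salt-bridged or against the membrane. Trust biotinylation only if exposed lysines remain and a known surface version labels well above an ER-retained control. Otherwise, coexpress the membrane marker EGFP-CAAX and measure by confocal imaging what fraction of its signal overlaps mCherry. Confirm by blotting isolated plasma membranes, normalised to Na/K-ATPase, beside the retained control. If both methods show delivery, keep the construct.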